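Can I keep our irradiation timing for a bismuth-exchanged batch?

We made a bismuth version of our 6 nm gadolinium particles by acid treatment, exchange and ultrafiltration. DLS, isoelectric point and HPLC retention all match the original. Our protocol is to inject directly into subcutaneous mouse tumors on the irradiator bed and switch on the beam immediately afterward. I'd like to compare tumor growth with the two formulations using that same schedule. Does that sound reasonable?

Yes, keep the same schedule for both.

Timing needs reopening when reprocessed particles of this size are given intravenously. In that setting, a 1–2 nm increase that escapes DLS may slow kidney filtration, leaving plenty of metal in the circulation at the old irradiation time. Matching charge and HPLC results would not rule it out. You would check size by Taylor dispersion and run a fresh time course to find when blood had cleared and the tumor was still loaded.

You, however, are placing the particles inside the tumor and irradiating at once. Delivery doesn't rely on circulation, and you aren't waiting for the kidneys to remove a blood pool. Renal clearance therefore doesn't set your interval.

Go ahead with the ordinary comparison. Randomize by tumor volume, and keep the molar metal dose, injection volume, needle technique and radiation dose consistent. Include vehicle, vehicle plus radiation, and each formulation with and without radiation. Record the actual delay for every mouse, and have someone blinded to treatment measure the tumors.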